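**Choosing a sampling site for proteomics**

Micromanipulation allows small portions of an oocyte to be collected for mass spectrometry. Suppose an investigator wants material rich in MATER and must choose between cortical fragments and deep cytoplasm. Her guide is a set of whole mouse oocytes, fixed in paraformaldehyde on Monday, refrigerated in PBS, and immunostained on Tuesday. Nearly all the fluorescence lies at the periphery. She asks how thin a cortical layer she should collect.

First remap MATER in fresh oocytes, staining promptly after fixation with one hour of primary antibody at room temperature. After paraformaldehyde, a night in either buffer or antibody can give lattice proteins a false peripheral ring, so the existing images could lead her to discard MATER-rich cytoplasm. Because evidence is limited and laboratories disagree, she should also hold some cells overnight before staining. A higher cortex-to-interior intensity ratio in those cells indicates an artifact. Cortical sampling is justified only if enrichment survives prompt staining and appears in sections.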